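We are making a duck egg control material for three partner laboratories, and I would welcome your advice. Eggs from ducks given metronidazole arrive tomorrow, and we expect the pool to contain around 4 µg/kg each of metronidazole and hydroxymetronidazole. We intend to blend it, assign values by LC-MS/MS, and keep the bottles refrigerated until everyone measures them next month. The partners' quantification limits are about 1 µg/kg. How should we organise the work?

The month in the refrigerator is what worries me. In hen eggs, that costs roughly three fifths of the metronidazole and three quarters of the metabolite, although both hold for a month at −20 °C. Your partners could measure perfectly and still miss your assigned values. Their internal standards and fresh spikes would look normal, because those go in after the loss.

First, and most importantly, freeze the material tomorrow. Blend the pool, assay it in replicate, and put the rest at −20 °C in single-use bottles. Ship them frozen and have each thawed just before extraction.

Second, if anyone can only refrigerate, forecast what they will have. For one month, 4 × 0.40 gives 1.6 µg/kg of metronidazole, and 4 × 0.25 gives 1.0 µg/kg of hydroxymetronidazole. For another interval, raise each fraction to the number of months, treating the answer as a guess because first-order loss has not been established.

Third, set those forecasts beside each laboratory's limits. The metabolite would sit right at the limit, with no room for variation, so that laboratory would need something more sensitive, such as solid-phase extraction with concentration. Freezing should spare them that work.

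Fourth, ask for calibration in blank duck egg covering both the forecast and starting levels. For refrigerated bottles, 0.3 to 8 µg/kg would suit, provided that range is validated.

Fifth, measure stability yourself. The evidence is thin even for hens, and duck egg may differ. Keep some bottles of this pool at each temperature, and test replicates against fresh standards at two weeks and just before the partners begin. Divide each result by tomorrow's value to get the retained fraction, and change methods early if necessary. Extend the check if you will keep the material longer or allow refreezing.

Finally, have everyone report measured concentrations with storage times and temperatures. Nobody should use the forecast fractions to correct a result.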